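Hide a demonstration of where rewards lie, and a minority of adults will copy every choice they saw, even the failures. Nobody knows why. They remember each location, yet the group average suggests that everyone has become a little forgetful.

Averaging also misleads in the rubber hand illusion. Swapping in a wrong-sided hand weakens the sense of owning it while largely sparing the sense of touch, and a combined rating can miss the change. Both summaries dilute the part that responds.

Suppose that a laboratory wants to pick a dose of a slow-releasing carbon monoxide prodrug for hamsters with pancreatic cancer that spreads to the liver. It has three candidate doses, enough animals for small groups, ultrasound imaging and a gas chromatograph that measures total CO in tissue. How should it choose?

Measuring liver CO seems direct, but it too blends a changing part with a steady one. Delivered gas corresponds to the copiers or the ownership rating, and the organ's own CO to everything else. That background probably hides effective doses in mouse lung. Hamsters need checking, but the risk is overdosing to obtain a visible rise.

Psychologists can rescore their components, whereas this instrument cannot, so choose by outcome. Check tolerability, then scan weekly for two to four weeks, comparing each dose with its CO-depleted product. Take the lowest tolerated dose that reliably and usefully slows growth, and treat tissue CO as descriptive until it is shown to track that response.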